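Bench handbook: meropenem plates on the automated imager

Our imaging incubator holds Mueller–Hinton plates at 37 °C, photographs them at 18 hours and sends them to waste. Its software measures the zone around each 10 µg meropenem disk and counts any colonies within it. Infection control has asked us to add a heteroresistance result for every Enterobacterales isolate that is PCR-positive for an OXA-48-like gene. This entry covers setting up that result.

1. Cancel disposal at 18 hours and schedule another image at 40 hours in total. Surviving subpopulations can be invisible overnight and form colonies later.
2. Make an empty 18-hour zone return "undetermined", however wide it is. Returning "negative" would undercount positives.
3. Assign susceptibility categories from the first image only, because breakpoints assume standard timing.
4. Hold a susceptible control for the same 40 hours. A clear control zone argues against drug decay alone explaining late growth. Otherwise, repeat the run.
5. Where available, add a disk containing 10 µg meropenem plus 5 µg avibactam. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme. This check does not cover metallo-beta-lactamases.
6. Compare both images by eye, since late colonies may be few. Discrete colonies of the same species at either time are positive. Only zones still empty at 40 hours are screen-negative.
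7. Report the reading time, and list carbapenemase status separately. Evidence for this duration is limited and rare subpopulations can escape detection, so firm conclusions require population analysis profiling and comparison of colony and parent minimum inhibitory concentrations.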